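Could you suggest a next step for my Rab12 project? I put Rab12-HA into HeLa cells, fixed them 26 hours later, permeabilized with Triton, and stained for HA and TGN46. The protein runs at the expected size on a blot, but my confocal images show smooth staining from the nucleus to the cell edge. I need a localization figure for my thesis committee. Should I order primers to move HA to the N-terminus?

Overexpressed Rab12 has a large soluble population, and ordinary fixation preserves it right on top of the Golgi population. Triton cannot remove it afterward. An N-terminal tag is safer for prenylation, but you would get the same haze, so first try emptying the cytosol while the cells are still unfixed.

Make ice-cold buffer with 110 mM potassium acetate, 2 mM magnesium acetate and 20 mM HEPES, pH 7.2. Wash fresh transfectants twice, then give them **40 µg/mL digitonin in buffer for 5 minutes on ice**. Follow with one wash, 5 minutes in 5× buffer, and a final 1× wash. Only then add your fixative and stain.

Other groups have had uneven results, so test this in your own hands with unextracted, untransfected and soluble GFP coverslips. You want cytoplasmic GFP gone, TGN46 undistorted, and HA confined to transfected cells. If HA vanishes too, swap the 5× soak for 1×.

Tell your committee that the images show the pool that resists extraction, and that Rab12 may also reside elsewhere.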